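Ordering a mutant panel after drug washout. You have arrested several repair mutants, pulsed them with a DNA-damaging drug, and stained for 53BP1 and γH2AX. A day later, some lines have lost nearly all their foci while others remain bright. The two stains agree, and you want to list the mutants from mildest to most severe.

Run neutral comets on every line first, especially those that look recovered, and include wild type and empty vector. Both stains depend on one signaling pathway, so they can fade together in a particular genotype while its DNA stays broken, reversing your order.

Subtract the vehicle mean tail moment from the treated mean at 24 hours, and rank by that excess across at least three independent experiments. Leave indistinguishable lines tied. Evidence for such reversals is limited, so check any disagreement by counting fragments in prematurely condensed chromosomes.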